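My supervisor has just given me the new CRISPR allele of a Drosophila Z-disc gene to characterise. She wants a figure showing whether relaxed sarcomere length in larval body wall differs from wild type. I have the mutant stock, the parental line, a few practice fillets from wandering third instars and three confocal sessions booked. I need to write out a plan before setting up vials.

I should compare the genotypes in one muscle, over one agreed range of fibre lengths. Wandering larvae differ in size, and bigger ones tend to have longer sarcomeres. If I averaged whatever climbed the vial, a growth defect could pass for a sarcomere defect.

First, I'll pick animals of similar size, with the parental line as my control. TM6B siblings are out, because Tubby shortens sarcomeres by itself.

Second, I'll image only VL3, logging its attachment-to-attachment length beside every sarcomere measurement. My pinning must be reproducible, as extra stretch inflates both numbers.

Third, session one becomes a pilot. Reports from other groups are inconsistent, so I want my own plot of sarcomere length against fibre length for each genotype. Its slope times the gap in mean fibre length estimates the bias.

Fourth, I'll write down the window before session two. I'll start from 400–500 µm, which is only a working convention, and move it to wherever my groups overlap. That means dissecting extras. With almost no overlap, I'll collect again instead of extrapolating.

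Fifth, each larva contributes one mean from its eligible fibres. The exclusion counts go in the legend.

Sixth, I'll confirm that the retained fibre lengths balance and fit `sarcomere_length ~ genotype + fibre_length + batch` to those means, also testing for different slopes. If matching removes the difference, size may explain it.

This allele could cause hypercontraction, though, and then matching might discard the real phenotype. In that event I'll present matched and unmatched results alongside body mass. I won't offer sarcomere counts as confirmation, since at equal fibre length shorter automatically means more.

Last, I'll film crawling. Both α-actinin knockdown and muscle silencing lengthen sarcomeres, so my allele could act through weaker contraction. I'll add a myosin stain to see whether the A-band changes along with the I-band.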